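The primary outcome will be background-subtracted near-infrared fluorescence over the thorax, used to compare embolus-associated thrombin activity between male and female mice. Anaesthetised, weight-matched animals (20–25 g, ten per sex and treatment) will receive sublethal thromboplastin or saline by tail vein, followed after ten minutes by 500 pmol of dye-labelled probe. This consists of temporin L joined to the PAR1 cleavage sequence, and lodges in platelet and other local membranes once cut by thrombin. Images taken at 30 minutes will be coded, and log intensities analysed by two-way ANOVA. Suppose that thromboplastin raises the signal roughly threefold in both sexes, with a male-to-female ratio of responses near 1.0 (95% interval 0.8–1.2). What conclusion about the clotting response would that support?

The probe is retained where thrombin cuts it, so thoracic fluorescence reflects cleavage accumulated between injection and imaging. Because it engages thrombin and enters platelet membranes, it could in principle disturb the clotting it reports. However, 500 pmol in roughly 1.5 mL of blood gives only about 0.3 µM before clearance. That is well below the micromolar levels at which temporin L usually damages mammalian membranes, and below plasma fibrinogen, its competing substrate, by more than tenfold. Thromboplastin also acts within the first few minutes, so the emboli will largely have formed before the probe arrives. With both sexes receiving the same dose at the same weight, probe effects are very unlikely to conceal a sex difference.

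We will therefore conclude that thromboplastin raises embolus-associated thrombin activity to a similar degree in males and females, with about a threefold signal increase in each. The sex-by-treatment interaction will be reported as the response ratio and its interval. At this dose and time, differences beyond about 20% would be unlikely, while smaller ones remain possible.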